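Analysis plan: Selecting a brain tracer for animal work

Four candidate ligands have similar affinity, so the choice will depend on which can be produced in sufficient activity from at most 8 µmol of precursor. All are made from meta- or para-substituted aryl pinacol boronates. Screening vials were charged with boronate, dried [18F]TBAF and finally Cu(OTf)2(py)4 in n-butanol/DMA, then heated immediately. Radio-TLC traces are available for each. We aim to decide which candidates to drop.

Copper went into the screening vials last and had no time alone with fluoride. At these loadings, that can roughly halve conversion and make a workable candidate fail. We will therefore exclude none on the existing traces.

Each candidate will be relabeled. Dried fluoride in 200 µL n-butanol will be stirred with 7 µmol copper complex in 100 µL DMA for 5 minutes at room temperature. Only then will we add 7 µmol boronate in 300 µL DMA, heat at 110 °C for 10 minutes, cool, and quench with 1 mL water.

Because the benefit is not established across substrates, we will run replicates alongside the original order and report the mean and spread for both. Any loading adjustment will retain the pre-stir and equimolar copper.

HPLC co-injection will establish identity, and an authentic standard will test separation from each protodeboronated arene, which could compete for the receptor. Candidates will be ranked by isolated activity per unit of starting activity, and dropped only if their better procedure cannot supply the scans.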